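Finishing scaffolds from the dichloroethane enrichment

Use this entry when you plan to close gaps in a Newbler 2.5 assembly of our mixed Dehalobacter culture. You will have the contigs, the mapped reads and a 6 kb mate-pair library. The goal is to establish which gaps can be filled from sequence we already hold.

Most people first seek end-to-end matches, which misses bridges because repeat tips often fit only one locus.

1. BLASTN each gap-facing kilobase against all contigs. Accept local overlaps (identity above 95%, E below 1e-10) to retain those bridges.
2. Search mismatching tips alone. Trim those matching another copy's flank and lacking local read support, since they belong elsewhere. Settle others by long-insert pairs or PCR.
3. Count overlaps once to avoid duplication.
4. Accept fills that agree with gap length and pairs across both junctions, since these test the placement.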